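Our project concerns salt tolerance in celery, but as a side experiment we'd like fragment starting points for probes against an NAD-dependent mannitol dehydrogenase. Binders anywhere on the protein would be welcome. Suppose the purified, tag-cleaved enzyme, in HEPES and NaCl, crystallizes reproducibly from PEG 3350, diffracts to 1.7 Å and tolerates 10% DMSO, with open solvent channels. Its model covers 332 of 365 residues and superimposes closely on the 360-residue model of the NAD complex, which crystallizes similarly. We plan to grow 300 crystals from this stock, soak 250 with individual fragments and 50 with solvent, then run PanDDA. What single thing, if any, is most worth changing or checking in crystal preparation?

The usual practical obstacles are largely excluded. Diffraction to 1.7 Å is ample, the channels are open, and 10% DMSO permits fragment concentrations of tens of millimolar from typical stocks, enough to populate millimolar sites. Small molecules diffuse through such crystals within ordinary soak times. HEPES, NaCl and PEG present no obvious serious competition, and 50 solvent controls from reproducible crystals should support a good PanDDA ground state.

The remaining difference is between the two models. The unliganded structure lacks 33 residues, while the NAD complex lacks only five. About 28 residues, nearly 8% of the chain or 3 kDa, thus become visible with cofactor. That is some fifteen times the mass of a fragment, and enough protein to form the walls of one or more pockets. Close superposition says only that the residues present in both models agree.

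The extra residues could be a remote tail, but since the crystals are similar, cofactor-dependent ordering of loops around the active site is the likelier explanation. This is an inference, as their positions are not given. A weak fragment is unlikely to pay the energetic cost of ordering so much chain, and PanDDA cannot recover binding to a pocket that has not formed.

Accepting binders anywhere means that an apo screen could still yield hits, including in the empty cofactor cleft. However, that cleft resembles those of many other dehydrogenases, and probes directed there would face competition from cellular NAD. The complex gives up that site while retaining the rest of the surface and probably completing the substrate pocket. It also crystallizes similarly, so switching costs little.

The main avoidable risk is spending 300 crystals on a partly disordered form that lacks useful pockets. The crystals should be grown with saturating NAD⁺, a few millimolar as a starting point, with the same concentration maintained in every fragment soak, solvent control and cryoprotectant.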